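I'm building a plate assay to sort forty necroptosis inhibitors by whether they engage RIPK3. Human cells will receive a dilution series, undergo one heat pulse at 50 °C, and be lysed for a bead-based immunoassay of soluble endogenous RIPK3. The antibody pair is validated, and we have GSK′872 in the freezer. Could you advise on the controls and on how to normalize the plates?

Most people would set DMSO to zero and GSK′872 to 100 percent engagement. Expect those wells to read alike, leaving you dividing by noise. GSK′872 binds the purified kinase but does not detectably stabilize cellular RIPK3, even at 20 µM, and a single-temperature format depends on that same stabilization.

Build the screen around recombinant human RIPK3 kinase domain instead. Load each well with 6–12 µg in 25 µl plus SYPRO Orange, and dilute compounds threefold starting at 30 µM. Put DMSO and 30 µM GSK′872 on every plate. Warm from 25 to 80 °C at 1 °C per minute and calculate each melting temperature relative to DMSO.

Follow with an ADP readout after four hours with 10 nM enzyme and 10 µM ATP. Here you can normalize the signals, using percent inhibition = 100 × (DMSO − sample)/(DMSO − reference), with 1 µM GSK′872 as reference. Trust negatives only on plates where it responded.

The cellular evidence comes from a small amount of western blotting, so a pilot plate is reasonable. Any confirmed binder that consistently stabilizes RIPK3 there could become your cellular control.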